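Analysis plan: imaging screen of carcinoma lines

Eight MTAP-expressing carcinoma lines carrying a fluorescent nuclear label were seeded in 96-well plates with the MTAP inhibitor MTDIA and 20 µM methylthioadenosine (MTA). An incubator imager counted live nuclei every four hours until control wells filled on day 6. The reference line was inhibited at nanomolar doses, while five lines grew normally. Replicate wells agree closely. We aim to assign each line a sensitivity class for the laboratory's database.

The five unaffected lines will be entered as unresolved until they complete at least 12 days of treatment with added MTA. A slow responder's IC50 can fall a thousandfold and end in the nanomolar range. Frequent imaging, close replicates and a responsive reference cannot show that another line was exposed for long enough.

1. We will cross an MTDIA series, from about 1 nM into the high micromolar range, with 0, 10 and 20 µM MTA, including inhibitor-free wells at each level. Supplementation matters because the cells' own MTA escapes into the medium.
2. Medium, inhibitor and MTA will be replaced every 48 hours.
3. Every four days, we will image the cultures and replate them into larger wells, recording the fraction transferred. Controls must keep growing throughout.
4. On days 4, 8 and 12, live nuclear counts will be scaled to the whole well and divided by the product of all earlier transfer fractions. Each corrected count will then be divided by that of its matching MTA-only control. The absolute IC50 is the dose giving a ratio of 0.5.
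5. We will extend treatment if the IC50 is still falling and repeat inconsistent readings, since intermediate values can be erratic.
6. Every database entry will state duration and MTA concentration. Only lines whose curves stay flat throughout will be classed as nonresponsive or offered as negative comparators.

An optional day-4 blot will look for increased MTAP protein, which may let cells compensate at first. That explanation rests on correlation, so the blot will not determine any classification. The 12-day guide itself comes from only a few prostate lines, and we will establish the duration for each of ours by checking when successive IC50s agree.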